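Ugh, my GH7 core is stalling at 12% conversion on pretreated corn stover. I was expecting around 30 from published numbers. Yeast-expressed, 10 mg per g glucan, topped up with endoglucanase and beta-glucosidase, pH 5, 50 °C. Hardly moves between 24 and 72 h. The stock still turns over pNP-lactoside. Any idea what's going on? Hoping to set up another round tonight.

My best bet is that the 30% came from full-length, native enzyme, so check that first. A core binds cellulose poorly at low solids, and yeast-made GH7 is often overglycosylated or partly misfolded. Turnover of pNP-lactoside only shows that some active sites work.

Tonight, run duplicates of your current mix alongside these, in order of priority:

- Substitute equimolar full-length Cel7A, ideally fungal, and separately triple the core dose. If either approaches 30%, your core is probably just underpowered.
- Preincubate the stover for an hour with BSA at about 50 mg per g solids. Improvement points to enzyme loss on lignin, so keep it in.
- Run at 40 °C. A slower start that keeps climbing means something is dying at 50 °C. Also hold the core alone at 50 °C overnight and reassay it on pNP-lactoside.
- Use thoroughly washed stover, which helps if soluble inhibitors are responsible. Add xylanase if the pretreatment left much xylan.
- Include a commercial cellulase cocktail. If that stalls too, suspect the stover batch or your sugar assay.

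Before discarding the stalled reactions, check their pH and cellobiose. Drift calls for stronger buffer, and accumulated cellobiose for more beta-glucosidase.

Sample at 4, 24 and 72 hours. If only full-length performs, try the core at 10 to 20% solids, where the CBM matters less, or express it in a filamentous fungus.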